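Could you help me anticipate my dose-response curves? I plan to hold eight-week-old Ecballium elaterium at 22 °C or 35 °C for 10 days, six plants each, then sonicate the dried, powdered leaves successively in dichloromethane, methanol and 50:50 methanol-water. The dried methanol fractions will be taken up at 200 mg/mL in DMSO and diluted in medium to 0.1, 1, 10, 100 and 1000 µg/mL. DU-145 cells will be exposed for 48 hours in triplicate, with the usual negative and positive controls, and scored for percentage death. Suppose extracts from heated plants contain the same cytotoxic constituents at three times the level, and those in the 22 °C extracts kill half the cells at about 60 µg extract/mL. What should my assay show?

Tripling the same constituents means a third as much extract gives the same effect. Could DMSO contribute to the killing? It reaches 0.5% at your top dose, which DU-145 cells generally tolerate for 48 hours, and only 0.05% at 100 µg/mL, so it won't move either midpoint.

Assuming a Hill slope of one, death with the 22 °C and 35 °C extracts would be roughly 14% versus 33% at 10 µg/mL, and 63% versus 83% at 100 µg/mL. Both should be near background at 0.1 and 1 µg/mL and near maximal at 1000. Expect parallel curves, with the heated extract shifted threefold left and killing half the cells at about 20 µg/mL.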